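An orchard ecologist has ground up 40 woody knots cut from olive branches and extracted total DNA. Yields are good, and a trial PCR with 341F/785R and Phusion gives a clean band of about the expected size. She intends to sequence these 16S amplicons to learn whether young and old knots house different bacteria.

1. These extracts contain abundant olive DNA. What will probably dominate the reads?

Chloroplast will, because standard primers amplify it too.

2. What should she change?

She should end the reverse primer on a conserved bacterial base that alignment shows differs in olive chloroplast. Phusion can remove that mismatch, so she needs a phosphorothioate bond between the last two bases, or non-proofreading Taq, from the start.

3. When can she scale up?

Labs report mixed results, so she must first sequence a few extracts with both primer versions and confirm that chloroplast nearly disappears. Mitochondrial reads may remain.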